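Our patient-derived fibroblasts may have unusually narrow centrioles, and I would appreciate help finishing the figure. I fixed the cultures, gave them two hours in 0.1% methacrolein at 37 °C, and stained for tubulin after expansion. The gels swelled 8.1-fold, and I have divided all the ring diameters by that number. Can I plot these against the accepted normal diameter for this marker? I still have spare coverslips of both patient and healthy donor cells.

That plot could show a narrowing that your preparation created. After hours in methacrolein, even normal centrioles may expand only about fivefold, so dividing by 8.1 could put them some 40% below their real width. The loss at exactly two hours is not well established, so do not rescue the numbers with a guessed multiplier.

Use your spares, and shorten the anchoring to 7–10 minutes, keeping the concentration at 0.1% (v/v) and the temperature at 37 °C. Time both lines identically, as a 20-minute exposure already leaves rings about 15% smaller. Draw off the reagent straight away, wash with PBS three times for 5 minutes, and only then make the gels.

Validate on the donor cells, because the evidence behind this timing is slim. Take about 20 end-on centrioles, measured at a matching point along their length, and divide the mean by the accepted native diameter. You should obtain that gel's swelling factor. Otherwise, test 3, 7, 10, and 20 minutes, then revisit denaturation. When the factors agree, compare patient and donor cells processed together.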